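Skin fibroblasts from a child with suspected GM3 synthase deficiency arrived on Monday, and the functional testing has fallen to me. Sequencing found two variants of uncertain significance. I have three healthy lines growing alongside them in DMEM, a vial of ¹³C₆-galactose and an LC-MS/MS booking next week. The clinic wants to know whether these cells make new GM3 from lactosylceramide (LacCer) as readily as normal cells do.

I need strong control signals to recognize a deficit, so I will add 2.5 mM tracer to regular 25 mM glucose DMEM, without starvation. Lowering or removing glucose sounds helpful but reportedly reduces labeling considerably, perhaps by slowing synthesis. That evidence is qualitative, so any change would need a 24-hour pilot at 0, 5 and 25 mM.

I will sum M+6 and M+12 for each lipid. Epimerization carries label into the glucose residue as well, and M+6 alone would show me less than a third of the labeled product.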